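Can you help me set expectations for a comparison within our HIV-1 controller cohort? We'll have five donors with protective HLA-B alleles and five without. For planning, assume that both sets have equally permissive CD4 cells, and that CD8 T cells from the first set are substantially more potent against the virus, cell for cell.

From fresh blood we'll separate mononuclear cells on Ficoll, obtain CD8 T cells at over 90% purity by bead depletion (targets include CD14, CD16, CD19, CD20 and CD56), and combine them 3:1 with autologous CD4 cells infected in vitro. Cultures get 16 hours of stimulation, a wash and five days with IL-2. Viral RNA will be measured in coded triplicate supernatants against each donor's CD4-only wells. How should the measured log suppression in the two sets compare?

Each donor's CD4-only wells correct for virus growth, and permissiveness is equal, so I'm looking for something that arrives with the CD8 preparation and therefore wouldn't cancel.

Natural killer or NKT cells could suppress virus, and some protective HLA-B alleles also favour NK function through KIR3DL1, so that error could track the groups. However, CD16 and CD56 depletion removes most NK and NKT-like cells. The survivors would be a fraction of an impurity below 10%, and would have to rival a threefold excess of CD8 T cells. I find that unlikely.

I also wonder about stimulation and the higher cell density in cocultures. Both could add nonspecific suppression that CD4-only wells don't remove. But both donor sets receive the same treatment, so this would hide a substantial potency difference only if it drove nearly everyone to the assay floor, and nothing here suggests that.

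I expect greater log suppression in the donors with protective HLA-B alleles, calculated as log10 of CD4-only RNA divided by coculture RNA. The other controllers may still suppress appreciably, and individuals may overlap. The assumptions don't fix the size of the gap, but it should mainly reflect CD8 T cell potency.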